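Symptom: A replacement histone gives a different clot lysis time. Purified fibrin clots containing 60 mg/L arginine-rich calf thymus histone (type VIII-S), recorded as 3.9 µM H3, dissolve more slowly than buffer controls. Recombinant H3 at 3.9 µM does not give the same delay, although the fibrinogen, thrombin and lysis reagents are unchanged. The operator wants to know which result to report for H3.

Such mismatches can arise because the two tubes contain different proteins. "Arginine-rich" describes H4 as well as H3, and core histones purify together. By tryptic LC-MS/MS, type VIII-S is largely H4 and H2 variants, with H3 in the minority. Matching the nominal molarities therefore never matched the H3 doses.

1. Base any H3 claim on the recombinant protein.
2. Relabel the earlier condition as 60 mg/L mixed core histones, and add the lot number.
3. Analyze that lot by LC-MS/MS, grouping variants into families and counting shared peptides once. The expected composition rests on a single laboratory's work, so your measurement takes priority.
4. Confirm with 15% SDS-PAGE or a quantitative immunoblot against purified standards, since short tryptic peptides from H3 can be undercounted.
5. Only then calculate µM H3 as f × 60 / 15.3, where f is its measured mass fraction.

Do not try to establish that the reagents are equivalent by comparing turbidity or fiber diameter. Type VIII-S has inconsistent effects on both.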